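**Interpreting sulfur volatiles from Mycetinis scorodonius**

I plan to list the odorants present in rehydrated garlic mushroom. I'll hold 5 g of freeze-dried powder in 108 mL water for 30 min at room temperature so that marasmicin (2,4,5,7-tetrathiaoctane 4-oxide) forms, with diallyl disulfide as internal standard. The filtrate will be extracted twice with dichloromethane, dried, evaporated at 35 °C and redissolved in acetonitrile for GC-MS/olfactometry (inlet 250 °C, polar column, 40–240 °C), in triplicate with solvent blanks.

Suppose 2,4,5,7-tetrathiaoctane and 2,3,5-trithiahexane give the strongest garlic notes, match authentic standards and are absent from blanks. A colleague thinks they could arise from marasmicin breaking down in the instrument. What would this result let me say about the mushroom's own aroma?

If the finished odorant list proved wrong despite matching standards and clean blanks, the error would lie in where the compounds were made. Standards establish what reached the detector, and blanks exclude contamination, but neither contains marasmicin, so neither can reveal its breakdown. Triplicates would simply reproduce it.

Working backwards leads to the 250 °C inlet. Marasmicin is a thiosulfinate, with a weak S(O)–S bond like that of allicin, which decomposes during ordinary GC. Its fragments can recombine into exactly these products: two CH3SCH2S units give 2,4,5,7-tetrathiaoctane, and one joined to CH3S gives 2,3,5-trithiahexane. The incubation deliberately generates marasmicin, and dichloromethane extracts it, so even partial conversion could overwhelm any native sulfides. Extensive conversion is likely. The sniffing port offers no independent check because it lies downstream of the inlet.

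Some breakdown could also occur during evaporation at 35 °C, although probably much less. Any formed during the soak would be a true part of the rehydrated aroma, but this method cannot distinguish the sources.

The colleague is therefore probably right. The result would show that the extract yields these two garlic odorants under hot GC conditions, without establishing that they dominate, or even occur in, the mushroom's own aroma. To settle this, inject purified marasmicin under identical conditions, and measure marasmicin and both sulfides in fresh, unevaporated filtrate by HPLC or gentle LC-MS against standards. Sulfides found without heating can then be assessed against their odor thresholds, with marasmicin itself smelled at room temperature as another candidate.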